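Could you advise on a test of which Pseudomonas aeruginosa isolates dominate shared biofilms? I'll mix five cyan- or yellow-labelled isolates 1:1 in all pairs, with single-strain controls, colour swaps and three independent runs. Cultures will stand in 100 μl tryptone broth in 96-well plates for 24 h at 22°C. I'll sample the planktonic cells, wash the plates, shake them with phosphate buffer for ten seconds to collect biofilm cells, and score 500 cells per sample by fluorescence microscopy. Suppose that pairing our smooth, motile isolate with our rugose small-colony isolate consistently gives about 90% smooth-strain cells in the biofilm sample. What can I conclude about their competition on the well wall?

Let's follow a cell from the wall to the microscope. We only count it if it stays through washing, then comes off in ten seconds of shaking. That works for comparing strains if both detach about equally well.

Here we have good reason to think they won't. Rugose small-colony isolates typically overproduce Pel and Psl polysaccharides, which bind them tightly to surfaces and each other. Smooth, motile cells are much easier to release, and any rugose cells we do recover may be in clumps that are hard to count.

How much bias would we need? Suppose the wall is actually 50:50, and shaking releases 45% of smooth cells but 5% of rugose cells. We would count 90% smooth. Those figures are illustrative, but a ninefold difference is quite plausible for these phenotypes, and a larger one could conceal a rugose majority. Colour swaps and repeat runs would reproduce the same bias. The planktonic sample can't settle it either, since rugose cells may be scarce there precisely because they're attached.

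So we can conclude only that smooth cells dominate the easily released fraction. The rugose strain is probably undercounted and could even be winning on the wall. To find out, we should image the washed wall directly, ideally by confocal microscopy on matching plastic, before and after shaking. Crystal violet staining of shaken monoculture and mixed wells gives a quick check of what remains. For counts, we should scrape and disperse the film, confirming that the wall is cleared and the clumps are broken up.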